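Does the widest halo mark the strongest surfactant? On agar misted with oil, a bacterial colony's halo depends on both the activity of its secretions and their reach. A strain with a modest halo can give the most active colony extract, probably because its peptides dissolve poorly and remain nearby.

Whenever a side property contributes to a reading, samples well supplied with it rank higher than they deserve.

**Exercise**

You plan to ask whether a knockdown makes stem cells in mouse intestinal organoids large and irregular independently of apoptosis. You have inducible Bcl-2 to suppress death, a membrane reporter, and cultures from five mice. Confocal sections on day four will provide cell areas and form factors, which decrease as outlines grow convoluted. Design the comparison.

**Solution**

Treat irregularity as the halo and cell size as the molecule's reach. Should Bcl-2 enlarge cells, and size bring convolution with it, protected cells would look abnormal even if the knockdown had no remaining effect. You would claim independence from apoptosis without grounds. The microbiologist needs a second assay, whereas your side property can be measured in the same images.

In Drosophila intestinal stem cells, the apoptosis inhibitor DIAP1 can cause enlargement unaided, and larger cells are more convoluted across genotypes. The reason for the enlargement is unknown, so for Bcl-2 in organoids this is a possibility to test.

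Grow control, Bcl-2-only, knockdown-only and combined cultures. Accept enlargement as persistent only if the combination exceeds Bcl-2 alone; equal enlargement is inconclusive. Plot form factor against area in each condition. If there is a trend, compare the combination with both single treatments within a common size range, treating each mouse as a replicate, and repeat with different boundaries.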